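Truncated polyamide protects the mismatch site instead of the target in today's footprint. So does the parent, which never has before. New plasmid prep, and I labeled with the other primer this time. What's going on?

Most likely you're reading the gel in the old orientation. Labeling the other primer puts the label at the opposite end of the fragment, so the sites run in reverse order and the target can land about where you expect the mismatch. That would explain why the parent apparently switched too.

Work out each site's distance from the newly labeled 5′ end, and assign the footprints against a G or A+G ladder made from that same labeled fragment. Remember that you're now reading the complementary strand, and DNase I footprints are offset a few bases toward the 3′ end on each strand. If you ran a ladder today, you may be able to settle this without another gel.

If the protection really does map to the mismatch:

- The new prep may be the wrong construct, or have a flipped or altered insert. Sequence it, and go back to the old prep or a fresh colony from the glycerol stock.
- The polyamides may be too concentrated, though that should protect the target as well. Recheck the stocks by absorbance and run a full titration.

The decisive fallback is to footprint the parent on old and new plasmid, each labeled from both ends in separate reactions. Hold off judging the truncated compound's specificity until the parent behaves.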